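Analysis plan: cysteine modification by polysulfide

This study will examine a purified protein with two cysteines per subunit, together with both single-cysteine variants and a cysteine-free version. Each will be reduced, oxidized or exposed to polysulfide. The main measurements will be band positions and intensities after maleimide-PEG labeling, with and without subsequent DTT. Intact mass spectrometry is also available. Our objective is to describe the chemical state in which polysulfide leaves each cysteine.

We will assign each protein's prior form from an aliquot that receives no label. Labeling can break sulfur bridges between subunits, so even a completely dimeric sample can appear as PEGylated monomer that loses its PEG in DTT. That pattern alone will count only as support for sulfur incorporation.

Every reaction will therefore supply three adjacent lanes on unboiled, non-reducing SDS-PAGE: unlabeled, labeled with 1–5 mM maleimide-PEG, and labeled then treated with excess DTT. The crosslinked fraction will be dimer intensity divided by dimer plus monomer intensity in the unlabeled lane, calculated separately for each variant.

A single-cysteine protein that starts as monomer and gains removable PEG will be scored as bearing a persulfide or longer chain. Dimer that becomes PEGylated monomer will be scored as a probable sulfur bridge, since that chemistry is inferred from limited evidence. Intact masses, with and without iodoacetamide, will cover both monomer and dimer ranges.

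Neither labeling yield nor the oxidized control, whose disulfides survive labeling, will replace a missing unlabeled lane. Such samples will be reported as consistent with either a persulfide or a labile bridge.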